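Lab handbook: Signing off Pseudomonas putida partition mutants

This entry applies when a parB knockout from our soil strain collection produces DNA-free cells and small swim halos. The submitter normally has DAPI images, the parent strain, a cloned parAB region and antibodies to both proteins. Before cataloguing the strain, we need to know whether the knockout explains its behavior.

1. Rebuild the native locus by sacB allelic exchange, because added copies may disturb ParA and ParB balance.
2. Continue past the first crossover even if blots look normal. In P. aeruginosa, such integrants can retain segregation and motility defects.
3. Verify loss of vector, duplication and mutation by PCR and sequencing, since resolution can regenerate the knockout.
4. Assay parent, knockout, integrant and revertant together, because the evidence is thin and P. putida may tolerate extra copies.
5. Base sign-off on the revertant, whose recovery implicates the replaced region.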